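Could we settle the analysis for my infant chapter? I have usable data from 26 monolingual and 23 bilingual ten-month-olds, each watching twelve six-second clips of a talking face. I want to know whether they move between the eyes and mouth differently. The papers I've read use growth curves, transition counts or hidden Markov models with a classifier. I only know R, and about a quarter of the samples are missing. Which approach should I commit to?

Commit to transition counts, analysed with a mixed model in R. They directly measure movement between eyes and mouth, and are workable with 49 infants and patchy data.

Draw two generous, non-overlapping regions that follow the face. Bridge gaps under about 150 ms when gaze is in the same region on both sides, require looks of at least 100 ms, and never count a switch across a longer gap. Reasonable inclusion rules are 50% valid data per clip and four usable clips per infant. Fix these before comparing groups.

With one row per clip, fit glmmTMB(switches ~ group + offset(log(valid_face_seconds)) + (1 | infant) + (1 | clip), family = nbinom2, data = d). The offset gives you a switching rate, so infants with less data aren't automatically scored as switching less. Report the rate ratio and confidence interval, with the proportion of looking to the mouth as a secondary measure. Fragmented recordings still hide switches, so compare missingness between groups and repeat with a stricter cutoff.

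Growth curves would be better if your prediction concerned when in the clip attention shifts to the mouth. Hidden Markov models help when the regions are unknown, but yours are known, and a classifier on 49 infants would be imprecise. You'd also need to repeat that analysis across random seeds, since with short recordings the models' starting values can decide whether a weak effect is significant. Your sample can reliably detect only large differences, so interpret a null result cautiously.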